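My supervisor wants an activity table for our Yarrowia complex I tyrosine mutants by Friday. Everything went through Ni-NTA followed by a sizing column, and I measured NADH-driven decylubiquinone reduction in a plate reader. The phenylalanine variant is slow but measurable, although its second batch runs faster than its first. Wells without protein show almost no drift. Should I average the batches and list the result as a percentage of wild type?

Hold off on averaging, because the batches may contain different amounts of NDH2. This alternative NADH dehydrogenase catalyzes the same reaction and can remain after both purification steps. It could account for all of your mutant's signal, and protein-free wells would never show it.

Spend your next plate on deamino-NADH, a donor accepted by complex I but essentially unused by NDH2. For every batch, including wild type, combine 0.5 µg/mL protein with 200 µM decylubiquinone in your lipid-containing buffer at 32 °C. Start with 200 µM of either deamino-NADH or NADH, each with and without 1 µM piericidin A. Convert the A340 minus A380 slope to µmol/min/mg by dividing its magnitude per minute by (4.81 × path length in cm × protein in mg/mL).

An inhibitor-proof rate that vanishes on changing donor implicates NDH2. Build the table from the deamino-NADH values. If the mutant matches inhibited wild type and piericidin lowers it no further, enter "not above background." List enzyme content separately, since scaling that baseline could suggest activity where there is none.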